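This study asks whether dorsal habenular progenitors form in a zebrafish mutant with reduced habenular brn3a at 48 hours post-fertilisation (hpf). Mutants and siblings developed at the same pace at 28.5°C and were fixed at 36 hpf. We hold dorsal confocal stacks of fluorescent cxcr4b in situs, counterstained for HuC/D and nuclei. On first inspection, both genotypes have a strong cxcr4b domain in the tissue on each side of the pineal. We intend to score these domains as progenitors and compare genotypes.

The embryos were fixed at 36 hpf, when habenular cxcr4b is normally robust. Paired staining is misleading at around 28 hpf, when it mainly represents pineal projection neurons and can persist without any habenular progenitors. Our domains were recorded after that period and lie outside the pineal, so the usual reading applies and scoring will proceed as intended.

1. We will code the files to hide genotype and exclude only damaged specimens or stacks that miss part of the epithalamus.
2. The scorer will check retinal cxcr4b, where it is in view, and pineal HuC/D as evidence of successful staining.
3. Using anatomy and the nuclear channel, the scorer will outline the pineal and both habenulae, then record cxcr4b as present or absent in each habenula.
4. For each side, the scorer will count nuclei in the expressing territory and measure background-subtracted intensity in stacks taken with matching settings. This distinguishes fewer cells from fainter expression.
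5. After decoding, we will verify that essentially all siblings are positive.
6. We will compare the proportion positive, cell number and intensity between genotypes, reporting differences with confidence intervals. The embryo will be the unit of analysis, with left and right reported separately.
7. We will interpret these measurements alongside the existing 48 hpf brn3a images, excluding tectal signal.

If mutant domains match those of siblings, we will conclude that dorsal habenular progenitors form and that reduced brn3a suggests a later defect. If the domains prove smaller or fainter, we will report that and examine pax6a, neurog1 and neurod4 within the habenular territory, since their broad expression elsewhere could mask a local change.

The stacks in hand are sufficient to answer the primary question, and no additional fixation is needed for it. Our conclusions will cover the dorsal habenula only, because the ventral habenula comes from a different progenitor pool.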